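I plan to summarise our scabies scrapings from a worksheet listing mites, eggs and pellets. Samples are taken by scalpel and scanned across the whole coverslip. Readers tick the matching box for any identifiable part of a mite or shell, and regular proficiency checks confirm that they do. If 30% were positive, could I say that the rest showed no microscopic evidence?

**Best answer:** Most people would ask about unsearched corners, but your readers cover the whole mount.

A short list of targets does raise another question, because a detector that accepts only some forms reports the others as absent. In scabies work, cut mites and hatched shells get dismissed as debris, and a three-box sheet then undercounts positives.

That requires readers to leave the pieces out, and yours reliably put them in. A severed leg already earns a mite tick, and a half shell an egg tick, so your total includes the fragment-only slides.

Use the worksheet as it stands, with no rereading or adjustment. Report 30% positive, and describe the rest as showing no microscopic evidence, which, as always, does not exclude scabies in those patients.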